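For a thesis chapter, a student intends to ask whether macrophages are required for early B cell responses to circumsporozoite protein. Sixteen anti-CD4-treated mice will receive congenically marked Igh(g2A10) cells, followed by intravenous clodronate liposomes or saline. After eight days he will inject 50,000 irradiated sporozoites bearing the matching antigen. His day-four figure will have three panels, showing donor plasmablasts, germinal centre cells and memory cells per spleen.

The schedule can stay, but the figure lacks the size of the B cell population in which those donor cells sit. With this protocol, clodronate-treated spleens hold far fewer lymphocytes and B cells at harvest. Measured against total B cells, donor plasmablasts are still reduced, whereas the other two subsets show no detectable change. His three panels could all go down and conceal that distinction.

First, because laboratories do not all see the same thing, he should determine total lymphocytes and B cells in every spleen using counting beads. Empty liposomes would be a better control than saline. These totals belong at the front of the figure, where any overall loss stays visible.

Second, if the totals drop, he should replot each subset as 100 × subset count ÷ total B cells from the same animal. This is the main revision. As a matter of arithmetic, a subset that falls to a quarter in a pool that also falls to a quarter keeps the same value.

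Third, a drop calls for three or four unimmunized recipients per treatment, on identical timing and with enough transferred cells for reliable counts. It remains unproven that donor cells disappear along with the pool regardless of priming. If the gap instead arises from failed recruitment after immunization, the ratio could mask real impairment. Equal donor frequencies among B cells in these animals would back the ratio, while unaffected donor numbers would favour absolute counts.

Fourth, he should show how the donor population divides among the subsets, since only an uneven effect alters those percentages.

The chapter can offer macrophage dependence as one explanation for a persisting plasmablast deficit, but should not declare germinal centre or memory responses intact from such an early readout without CD4 help. I recommend proceeding, with total counts added from the first cohort.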